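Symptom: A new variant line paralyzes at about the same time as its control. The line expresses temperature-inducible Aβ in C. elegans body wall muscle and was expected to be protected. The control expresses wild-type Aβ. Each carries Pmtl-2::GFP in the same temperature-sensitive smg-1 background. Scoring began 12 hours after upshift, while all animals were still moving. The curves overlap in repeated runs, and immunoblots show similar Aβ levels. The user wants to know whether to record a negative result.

Assessment: Real protection can be hidden when a GFP-marked test strain is judged against a rol-6(su1006) control, because Rollers become paralyzed later even with an identical construct. Here both strains carry the intestinal GFP marker, so that explanation does not apply and the overlap can be read normally.

Action: Keep the present control. For every run, calculate the variant's time to 50% paralysis minus the control's. Give the average difference and its uncertainty, and record that the variant had no detectable effect on paralysis timing under these conditions.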